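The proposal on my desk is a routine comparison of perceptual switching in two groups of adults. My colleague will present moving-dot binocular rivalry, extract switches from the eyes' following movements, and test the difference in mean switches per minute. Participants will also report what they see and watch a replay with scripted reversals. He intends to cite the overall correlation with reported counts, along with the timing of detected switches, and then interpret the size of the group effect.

A quick result could misstate the size of the effect, or show one that isn't there. In young adults, at least one optokinetic nystagmus detector overcounts people who switch slowly and undercounts those who switch quickly, yet correlates near 0.9 with reference counts. Correlation and timing miss that compression, and they don't establish that errors are equal between groups. Its size has to be measured in his setup, so I request these changes.

1. Cover slow and fast rates in both groups, during reported rivalry and replay. Define a reference switch as a passage between different exclusive percepts, placed halfway through any mixed interval.
2. Plot detected rates against reported rates and, separately, against scripted rates. Mark the groups and draw the identity line. Look for slow rates above it and fast rates below, and compare both slope and offset between groups. These plots matter most.
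3. Pair detections with reference events, allowing for chance pairings. The 1.5 seconds before a press is a workable window, but his own lags should position it. Before blaming smoothing, he should see whether misses concentrate among closely spaced switches.
4. Tabulate hits, false detections, blinks and lost tracking by group.
5. Present the raw rates, without relying on a fitted correction to restore the true ones.

If the points follow identity, there is no sign of this bias and he can proceed. Flattening only against reports could reflect noisy reporting. If both groups fall on one flattened line against each reference, he should present the difference as a probable underestimate. If errors differ, or calibration is missing, the gap may be too small, too large or spurious. I recommend approval on condition that, in that event, he confirms it with another measure.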